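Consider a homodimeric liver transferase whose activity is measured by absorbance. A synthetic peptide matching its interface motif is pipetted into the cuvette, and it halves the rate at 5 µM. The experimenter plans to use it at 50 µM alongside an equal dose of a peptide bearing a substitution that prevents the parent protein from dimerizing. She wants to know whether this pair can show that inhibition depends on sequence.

Occupancy depends on the concentration a site experiences, C, relative to the apparent dissociation constant, K. Since bound/free equals C/K, the free fraction is 1/(1 + C/K).

Tethering a motif to its target can push C into the millimolar range, keeping even a point mutant bound and making a scramble the safer control. These peptides are free in solution, so C is just 50 µM. The native peptide leaves about 9% activity, while an assumed hundredfold weakening leaves about 91%. She should run the point-mutant comparison as planned, including a solvent-only reference.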